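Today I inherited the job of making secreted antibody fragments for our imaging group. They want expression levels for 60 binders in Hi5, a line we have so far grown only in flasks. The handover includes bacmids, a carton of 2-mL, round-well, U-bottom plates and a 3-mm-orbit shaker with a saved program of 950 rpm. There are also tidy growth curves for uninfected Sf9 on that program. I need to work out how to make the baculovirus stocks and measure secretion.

Each secretion value will come from two cultures in succession: infected Sf9 make the virus, and Hi5 then make the binder. If either lies on the well bottom, I could record a good binder as a poor one.

Those growth curves cover neither culture. Hi5 tend to settle at 950 rpm, and so do Sf9 once infection has swollen them. With diameter up by a quarter, sinking speed rises by 1.25², or about 1.6 times. My instinct to treat infected cells gently would make matters worse.

I'll therefore reprogram to 1,200 rpm throughout, including the 1.0-mL amplifications as well as the 0.5-mL expressions. Plates get breathable seals, 27 °C, about 70% humidity and four days at most.

Since that speed is just one lab's optimum, I want to see it work here. I'll pull spare Hi5 and swollen Sf9 off the shaker, look immediately for deposits, and count the upper liquid before and after pipetting. A higher second count means settling. I'll also watch viability and seal wetness, and check titers and secretion against flasks before sending anyone numbers.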